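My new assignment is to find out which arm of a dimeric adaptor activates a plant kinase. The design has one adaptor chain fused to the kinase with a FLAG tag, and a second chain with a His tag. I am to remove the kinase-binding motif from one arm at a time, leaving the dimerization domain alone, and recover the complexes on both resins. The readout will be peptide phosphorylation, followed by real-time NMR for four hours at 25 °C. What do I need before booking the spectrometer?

I need to know what will be in the NMR tube by the fourth hour. The resins select chains that are paired while on the beads, and they promise nothing afterwards.

Leaving the dimerization domain alone is no guarantee either. When MglB is tethered to MglA, cutting the partner-binding region from the tethered chain makes some of the complex fall apart, giving free full-length dimers and species of roughly twice the designed mass. That preparation passes for nearly normal in GDP release, though it does poorly in other assays. Whether a kinase adaptor follows suit is something I'll have to find out for my own constructs. A normal phosphorylation curve would not settle it.

First, I'll make the unmodified fusion, each one-arm deletion and the two-arm deletion, plus controls with unfused kinase.

Second, and above all, I'll give each construct a dummy run of four hours at 25 °C, in the NMR buffer and at the enzyme concentration I will really use. A stable parent cannot vouch for its mutants, and a cold, concentrated stock cannot vouch for a warm, dilute sample.

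Third, I'll put those samples over a sizing column and get a light-scattering mass for every peak, to compare with the sum of one fusion chain and one free chain. Where there is too little protein for that, I'll run the fractions on a gel and check for a one-to-one ratio. Even a peak in the expected place needs this, since free dimer could be hiding there.

Fourth, I'll compare each mutant with the unmodified fusion in another assay, such as phosphorylation of a protein substrate, in case the peptide readout is forgiving.

Any construct that separates will be written up as a mixture. I'll book the sizing column first, and assign the arms from NMR runs on the constructs that last the four hours.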